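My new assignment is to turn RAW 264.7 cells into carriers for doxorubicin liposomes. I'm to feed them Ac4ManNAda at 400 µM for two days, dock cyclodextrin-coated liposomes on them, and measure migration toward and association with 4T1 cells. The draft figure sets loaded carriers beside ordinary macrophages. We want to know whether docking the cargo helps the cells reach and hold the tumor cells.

That figure would give the cargo credit for whatever the feeding does. This dose activates RAW 264.7 cells without cyclodextrin, pushing migration, F-actin and CD86 into roughly the LPS range. Nitrite measured the next day would miss it.

I need to split one labeled batch three ways: no liposomes, liposomes lacking cyclodextrin, and coated liposomes. A further portion gets coated liposomes pre-blocked with excess amantadine. After washing, I'll measure cargo loading, migration and tumor-cell association in each. Blockable loading above the uncoated level will estimate host-guest docking, probably on the low side because blocking may be partial.

I'll also stain CD11b and CD86 on liposome-free cells after 48 h with label, solvent, 400 µM amantadine or 2 mM ManNAc.

Why should empty carriers already be activated? The response goes with the adamantane group, since even sugar-free adamantane compounds raise CD11b and F-actin, whereas plain ManNAc raises no activation markers. How the cell senses it remains unexplained.

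I'll redraw the figure around labeled, cargo-free carriers and claim a docking benefit only where coated liposomes also outperform the uncoated and blocked ones.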